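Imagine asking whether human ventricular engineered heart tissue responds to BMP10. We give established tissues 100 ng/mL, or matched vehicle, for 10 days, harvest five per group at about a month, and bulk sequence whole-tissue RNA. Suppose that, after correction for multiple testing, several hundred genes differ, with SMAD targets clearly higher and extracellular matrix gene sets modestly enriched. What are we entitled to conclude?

The first consideration is whether the tissue receives a sustained dose. Mature BMP10 is a dimer of about 24 kDa, so 100 ng/mL is roughly 4 nM, well above the concentrations usually needed for signalling through its high-affinity receptors. Each millilitre holds about 2.5 × 10^12 molecules. A tissue with roughly a million cells and 10^4 receptors per cell has only 10^10 binding sites, so even repeated internalisation should leave ligand in excess between ordinary feeds. Diffusion through a few hundred micrometres of tissue should take hours, against an exposure of ten days. Depletion or poor penetration would in any case weaken the response, and the raised SMAD targets show that signalling occurred.

Timing matters more for interpreting individual genes. SMAD phosphorylation takes minutes, and direct targets such as the ID genes rise within hours. Ten days allows feedback inhibition, secondary signalling and changes in cell state. The several hundred genes will therefore include both direct and downstream effects, all of which are still responses to BMP10 relative to matched vehicle.

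Whole-tissue RNA also averages over cell types. If stromal cells are present, a rise from 5% to 7% of the RNA could increase their matrix transcripts by about 40% without any change per cell. That is large enough to account for modest matrix enrichment, so its cellular origin remains open. It is a much poorer explanation for a clear rise in the ligand's expected signalling targets, and it would itself be an effect of treatment.

The justified conclusion is that human ventricular engineered heart tissue responds transcriptionally to ten days of BMP10 at 100 ng/mL, with the expected activation of BMP–SMAD target genes and a modest shift in matrix-related expression. The result does not by itself identify the responding cells or establish fibrosis, altered contraction or sensitivity at physiological concentrations.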